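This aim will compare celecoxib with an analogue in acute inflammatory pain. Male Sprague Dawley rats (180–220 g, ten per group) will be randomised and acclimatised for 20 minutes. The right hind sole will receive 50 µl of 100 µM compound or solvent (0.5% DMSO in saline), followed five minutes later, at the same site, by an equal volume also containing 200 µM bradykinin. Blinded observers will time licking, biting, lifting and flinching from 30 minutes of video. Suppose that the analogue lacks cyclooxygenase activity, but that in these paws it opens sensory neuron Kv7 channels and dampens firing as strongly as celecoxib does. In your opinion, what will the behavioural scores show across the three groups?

Bradykinin excites nociceptors partly by inhibiting Kv7 channels, so opening them should oppose its action. The needle, volume and solvent could provoke some licking, but such injections with 0.5% DMSO normally cause only brief responses, small beside that to 10 nmol bradykinin. All groups also receive the same two injections, so this cannot create a difference between them. Cyclooxygenase inhibition may give celecoxib a little extra benefit, but this rapid pain largely reflects direct nociceptor excitation, which both compounds dampen equally.

Solvent controls should therefore show the most licking, biting, lifting and flinching, mainly early in the recording, while celecoxib and the analogue should both reduce scores by a broadly similar amount.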